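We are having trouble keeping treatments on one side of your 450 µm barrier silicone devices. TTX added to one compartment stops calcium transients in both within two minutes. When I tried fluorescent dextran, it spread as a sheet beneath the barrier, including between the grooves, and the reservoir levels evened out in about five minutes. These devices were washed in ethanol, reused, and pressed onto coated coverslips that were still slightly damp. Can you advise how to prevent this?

The dextran sheet shows that the barrier isn't sealing, most likely because the coverslips were damp. Reuse may also contribute.

1. Rinse coated coverslips with sterile water and dry them completely in the hood, usually for an hour or more.
2. Lift debris from the device with tape, wash in 70% ethanol and dry fully.
3. Press gently along the barrier before adding liquid. Add any laminin after assembly.
4. Test a spare with dextran, keeping the untreated side 50 µl fuller. The level difference should last for hours, with no dye between grooves. Use the same arrangement for TTX.

If leaks persist, use new devices or plasma bond to clean glass before coating. Already leaking cultures can't reliably be resealed, so keep those for whole-device treatments.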